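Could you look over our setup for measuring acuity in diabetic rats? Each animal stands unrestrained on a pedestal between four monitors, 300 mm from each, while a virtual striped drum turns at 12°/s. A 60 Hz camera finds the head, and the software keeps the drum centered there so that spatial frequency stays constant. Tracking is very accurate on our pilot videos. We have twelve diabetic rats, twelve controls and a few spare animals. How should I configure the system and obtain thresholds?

The setting that needs most care is how quickly the drum follows the head. Make it slow, even though your tracker could support more speed.

Moving the drum's center widens the stripes on one side and narrows them on the other. Sudden widening can look like an approaching object, so the animal flinches, which moves the drum and provokes another flinch. This loop disrupts stripe following and could pass for poor vision. The evidence is informal and comes from mice, so check how your rats respond.

1. Set the center to the mean of the last N head positions: c[t] = (p[t] + ... + p[t−N+1])/N. Fill the buffer with the first valid position. Start with 40 frames, which at 60 Hz spans about 0.7 seconds.
2. Leave stripe rotation unfiltered, and score head angles that bypass this average.
3. Tune on your spare rats, since pilot videos cannot flinch. Log head and center positions, and look for jerks that follow a drum shift and trigger another. Increase N gradually until those bouts disappear. Trust this result over my starting value, and use it for both groups.
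4. Check the cost of the lag. The fractional spatial frequency error is up to roughly the head-to-center offset divided by screen distance, so 15 mm at 300 mm gives 5%. It vanishes when the rat settles, and a compact pedestal limits it.
5. At each spatial frequency, calculate the fraction of frames with head velocity within 9°/s of the stimulus. Subtract chance, found by scoring stationary-grating trials against the same velocity trace.
6. Fit a logistic function to the falling side of the curve and read acuity at half-maximum. Use your healthy rats as the reference.

Look for agitation again whenever software, frame rate or latency changes.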